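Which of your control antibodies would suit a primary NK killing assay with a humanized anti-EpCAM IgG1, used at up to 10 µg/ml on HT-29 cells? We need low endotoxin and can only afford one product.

I don't have a catalogue of my own, but I'd buy a nonbinding human IgG1 isotype control with a normal, glycosylated Fc, such as one against hen egg lysozyme. It shows whether killing requires target binding. Avoid Fc-silent versions, which won't control for nonspecific CD16 effects. Deglycosylating your own anti-EpCAM isn't a substitute either, since primary NK cells are sensitive enough that it might still drive killing at your doses.

Choose an azide-free, in vivo grade with endotoxin below 1 EU/mg and at least 95% monomer. Bio X Cell and BioLegend are reasonable places to look, and 1 mg is plenty.

Run it at matching concentrations up to 10 µg/ml, alongside NK cells and HT-29 without antibody. Killing should be similar in both. If the isotype reads higher, suspect aggregates first.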